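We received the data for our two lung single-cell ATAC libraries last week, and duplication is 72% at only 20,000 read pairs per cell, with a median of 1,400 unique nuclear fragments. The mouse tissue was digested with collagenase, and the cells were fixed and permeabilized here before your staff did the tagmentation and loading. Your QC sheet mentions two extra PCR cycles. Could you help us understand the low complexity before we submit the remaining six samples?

The likeliest cause is poor tagmentation from overfixation or incomplete permeabilization. At 72% duplication these libraries are nearly exhausted, so more sequencing will add little. Two extra PCR cycles probably reflect low starting yield and would not explain this alone. Please hold the six samples for a pilot.

For fixation, use 0.1 to 1% fresh methanol-free formaldehyde for 10 minutes at room temperature, then quench with 125 mM glycine. Start permeabilization with 0.1% NP-40 for three minutes on ice, checking that nearly all cells take up trypan blue.

The next possibility is mitochondrial DNA, which fixed whole cells retain. Your figures imply roughly 5,600 unique pairs per cell, so much of the library may be mitochondrial, background or unmapped. Unless you need mitochondrial variants, switch to isolated nuclei. Third, digestion can leave dying cells and activated neutrophils that release chromatin. Keep it to about 30 minutes, wash out any DNase thoroughly, and sort live, Ly6G-negative cells before fixing, unless you need neutrophils.

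The existing data should help separate these. Good TSS enrichment with a high mitochondrial share implicates mitochondria, while weak enrichment with many fragments outside called cells suggests damage. Few short fragments would favour undertagmentation. We should also check our cell input, enzyme lot and emulsion records, since a fault on our side could affect both libraries.

I would split one spare lung between your current preparation, 0.1% fixation and unfixed nuclei, with control nuclei to test our reagents. Bulk ATAC on equal numbers, with qPCR and shallow sequencing, will rank them cheaply. Then confirm the winner in one single-cell run, aiming for at least 5,000 nuclear fragments per cell. If you need fixed cells on DNBelab C4, also test cold absolute methanol (10 minutes on ice) in that run, since formaldehyde can give poor libraries there, possibly because crosslinks obstruct PCR in the droplets. Nuclei from snap-frozen lung are the fallback.

If the six are already fixed, compare three, five and ten minutes of permeabilization on an aliquot first, although this may not rescue overfixation.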